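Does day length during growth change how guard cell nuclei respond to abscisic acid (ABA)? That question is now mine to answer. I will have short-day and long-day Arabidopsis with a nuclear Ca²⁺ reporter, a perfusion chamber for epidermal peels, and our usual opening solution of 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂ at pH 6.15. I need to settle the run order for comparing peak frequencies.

Using one bottle from start to finish would be easy, but I need two. In perfused Arabidopsis peels, guard cell nuclei already fluctuate in this solution without ABA, and its small calcium supplement is required for that activity. This is established with NLS-R-GECO1, and I will allow for it whichever reporter my plants carry. Otherwise my normalization would rest on a moving signal, and I could mistake a difference in background for an effect of day length on the hormone response.

The second bottle will have everything except CaCl₂. That alone largely quiets the baseline, and nuclei still fluctuate following ABA. I also want vehicle runs for both sets of plants, to account for the solution change.

So the peels get three hours of steady light in the complete solution. Then I mount them and capture a frame every ten seconds through five minutes in the second solution, 45 minutes with 20 µM ABA, and five minutes in 100 mM CaCl₂ to check the reporter. I will count treatment peaks in (F − F₀)/F₀, with F₀ averaged over the five baseline minutes without added calcium.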